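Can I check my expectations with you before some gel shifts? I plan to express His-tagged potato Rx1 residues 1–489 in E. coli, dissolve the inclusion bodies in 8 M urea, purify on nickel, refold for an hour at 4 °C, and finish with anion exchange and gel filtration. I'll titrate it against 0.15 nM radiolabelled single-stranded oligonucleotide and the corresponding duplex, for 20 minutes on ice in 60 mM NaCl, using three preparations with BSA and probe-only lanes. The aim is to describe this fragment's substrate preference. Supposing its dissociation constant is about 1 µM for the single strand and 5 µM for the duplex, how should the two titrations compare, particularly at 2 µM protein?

With probe at 0.15 nM, binding barely depletes the protein, so for simple one-site binding the fraction shifted is protein concentration divided by that concentration plus the dissociation constant. I do wonder whether all the refolded protein is active, but gel filtration should remove aggregates, and any remaining inactive fraction would raise both apparent constants by the same factor, preserving the preference.

At 2 µM, then, expect about 67% of the single strand shifted and 29% of the duplex. On a logarithmic axis, the curves should have the same shape, with midpoints at 1 and 5 µM, showing a fivefold preference for single strands. Approaching duplex saturation will take roughly 50 µM.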